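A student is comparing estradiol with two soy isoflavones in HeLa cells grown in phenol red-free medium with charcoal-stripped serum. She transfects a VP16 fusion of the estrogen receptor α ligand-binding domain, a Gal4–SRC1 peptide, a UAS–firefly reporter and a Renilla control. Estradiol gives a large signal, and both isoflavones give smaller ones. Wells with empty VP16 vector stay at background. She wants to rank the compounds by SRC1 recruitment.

**1. Most people would start by ranking fold changes over vehicle. How is that done?**

Divide firefly by Renilla in each well. Then divide the mean ratio for each compound by the mean ratio for vehicle wells that received the same plasmids.

**2. When can a plasmid mix like this hide real recruitment?**

It can do so when the receptor partners with RXR, as FXR does. Although Gal4 handles DNA binding, FXR may need cotransfected RXR to recruit a coactivator detectably, possibly because the cell's own supply is too small. Weak agonists can then look inactive, and with some coactivators even potent ones do. Such a receptor calls for a pilot with and without an RXR plasmid.

**3. Does this student need that pilot?**

She does not. Estrogen receptor α works as a homodimer, so no RXR partner is missing. She should keep her mix, calculate fold changes across independent transfections, and report the ranking as SRC1 recruitment at the concentrations tested.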